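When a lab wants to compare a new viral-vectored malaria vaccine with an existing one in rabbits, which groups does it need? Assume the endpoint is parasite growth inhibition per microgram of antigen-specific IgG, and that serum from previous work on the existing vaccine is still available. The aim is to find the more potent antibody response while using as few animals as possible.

It needs three groups immunized together: the new vaccine, the existing vaccine on its original regimen, and negative controls.

Dropping the second group looks economical, but it can leave the question unanswered. Even per microgram of specific IgG, potency can vary two- to threefold from one rabbit cohort to another with the vaccine unchanged. Measuring the old serum again doesn't close that gap. The evidence is thin, so how common this is remains unknown.

Draw all groups at random from one batch, and bleed at the same interval after the final dose. Size them from the variability of log EC50, where EC50 is the specific IgG concentration giving half inhibition, and from the smallest difference worth detecting. Assay them together on balanced plates, obtaining one EC50 per animal.

Run the leftover sera as a separate group. Their previous values let you check the assay, and the fresh existing-vaccine group lets you look for a cohort shift.

Choose the vaccine from the concurrent groups alone, using the EC50 ratio, its confidence interval and the specific IgG levels.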